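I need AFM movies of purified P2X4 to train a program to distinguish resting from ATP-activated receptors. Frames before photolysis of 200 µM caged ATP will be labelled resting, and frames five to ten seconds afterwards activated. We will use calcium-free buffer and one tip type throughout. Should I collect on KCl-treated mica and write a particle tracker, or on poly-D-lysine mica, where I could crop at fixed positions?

Your labels assume that the specimen responds on schedule, while the convenience of fixed cropping comes from restraining it. Molecules bound tightly enough to stay put may also be slow to change shape, and the binding layer may intercept the signal that should set them off.

For P2X4, polylysine appears to impair the response, probably by hindering the subunits or retaining ATP. Lobes take minutes to emerge there and need about 1 mM ATP, more than you can release. Your two classes would therefore contain much the same shape, and the program would either fail or learn something incidental, such as tip wear.

Write the tracker, because weakly adsorbed receptors do respond within your window. Prepare uncoated mica with 1 M KCl in 10 mM Tris-HCl, pH 8.0, for 30 minutes, exchange into imaging buffer, and let the protein settle for another 30. Start at two frames per second and uncage during recording. About a third of the receptors may not respond, so inspect single particles too. To get clear training images despite the movement, align and average groups of about ten from the same time relative to the flash.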